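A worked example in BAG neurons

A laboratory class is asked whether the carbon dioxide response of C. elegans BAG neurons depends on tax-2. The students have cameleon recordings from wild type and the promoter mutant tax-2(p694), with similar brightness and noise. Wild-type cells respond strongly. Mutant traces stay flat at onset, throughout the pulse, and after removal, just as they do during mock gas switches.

A hasty report might dismiss these recordings as inconclusive because the allele is regulatory. That concern applies when a response survives, as in AFD, where leftover gene function could be mistaken for independence and a null must be imaged too. In these BAG cells nothing survives at any stage, and the sensor is bright enough to have shown it.

The ordinary analysis therefore stands. Divide each animal's change in YFP/CFP ratio by its prestimulus ratio, compare the genotypes, and conclude that the BAG response depends on tax-2.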